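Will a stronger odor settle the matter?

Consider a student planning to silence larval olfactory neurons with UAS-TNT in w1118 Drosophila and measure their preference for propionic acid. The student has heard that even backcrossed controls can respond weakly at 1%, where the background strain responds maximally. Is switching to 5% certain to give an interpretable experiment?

Raising the dose is the best bet, but carries no guarantee. Five percent works for detecting silencing effects, without being demonstrably optimal. The weakness might stem from the active TNT strain itself, residual background or batch variation, so careful comparisons remain necessary.

Pilot w1118, each driverless TNT line and the driver with inactive TNT. If controls falter, choose the lowest higher dose that clearly attracts all three, then run them alongside silenced larvae. Infer a contribution, at that dose alone, only when silenced larvae are significantly less attracted than both the driverless active and driven inactive controls.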